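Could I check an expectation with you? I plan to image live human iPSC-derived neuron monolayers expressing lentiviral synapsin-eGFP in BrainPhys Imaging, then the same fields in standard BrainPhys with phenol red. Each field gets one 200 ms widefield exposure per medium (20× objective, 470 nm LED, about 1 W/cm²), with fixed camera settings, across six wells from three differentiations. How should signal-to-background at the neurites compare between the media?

The comparison depends mainly on how much light the medium itself contributes. Widefield imaging collects fluorescence from the illuminated liquid above the cells, and riboflavin is excited well at 470 nm and emits in the GFP band. Even a few tenths of a micromolar, spread through millimetres of medium, can compete with micromolar eGFP in a neurite only about a micrometre thick. BrainPhys Imaging is formulated to reduce this background and omits phenol red, while keeping the cells, and so their eGFP, under similar physiological conditions.

Since standard BrainPhys always comes second, bleaching could make it look worse. However, each exposure delivers just 0.2 J/cm², or roughly 5 × 10¹⁷ photons/cm². With an absorption cross-section of around 2 × 10⁻¹⁶ cm², each eGFP is excited about 100 times, whereas it typically survives on the order of 100,000 excitations. That is a loss of roughly 0.1%. Mimicking even a 10% difference would take about a hundred times your dose, so the first exposure and some brief focusing won't matter.

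Incomplete medium exchange could also blur the comparison. If the neurons were grown in standard medium and 10% remained, roughly a tenth of its excess background would carry over. One gentle rinse would bring that to about 1%, and any residue would shrink the difference without reversing it.

You should see higher neurite signal-to-background in BrainPhys Imaging, mainly because the background is lower, with background-subtracted eGFP intensity staying broadly similar. The gain should be most useful for thin, dim neurites, and its size will depend on your filters, medium depth and other background sources. Your fixed order is fine. Use equal volumes, subtract the camera offset, and compare the same neurite segments against adjacent cell-free regions.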